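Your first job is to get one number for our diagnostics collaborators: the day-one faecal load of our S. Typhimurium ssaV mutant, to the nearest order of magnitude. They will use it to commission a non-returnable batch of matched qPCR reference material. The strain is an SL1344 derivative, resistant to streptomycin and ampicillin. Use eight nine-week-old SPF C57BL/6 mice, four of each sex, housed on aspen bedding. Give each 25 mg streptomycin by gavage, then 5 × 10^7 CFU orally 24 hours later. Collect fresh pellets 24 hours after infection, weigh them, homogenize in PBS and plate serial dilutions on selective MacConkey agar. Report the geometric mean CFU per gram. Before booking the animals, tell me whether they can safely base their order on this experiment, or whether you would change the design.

The main biological concern is whether an attenuated mutant will colonize reproducibly. Loss of ssaV disables the SPI-2 secretion system, which matters chiefly for intracellular survival and later disease. Growth in the gut lumen during the first day does not require it. Streptomycin pretreatment opens that niche, and the resistant strain should fill it, typically reaching around 10^9 CFU per gram. Modest differences in inoculum should consequently matter little.

Sex, cage and starting microbiota could add scatter, but pretreatment removes much of the colonization resistance behind such variation, and eight mice are ample for a geometric mean at this precision. Aspen bedding gives no reason to expect a tenfold shift. Early colitis may change pellet water content, but fresh, weighed samples are usually obtainable at 24 hours. Streptomycin carried onto the plates will not suppress a resistant strain, while selection and lactose-negative colony appearance distinguish it from residual flora.

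The reference material will be measured as DNA copies, whereas the experiment counts viable organisms. Dead cells, replicating chromosomes and clumps can all raise copies per colony. In a recently expanded population, with no antibiotic treatment to which it is susceptible, a difference of a few fold is more plausible than several orders of magnitude. That is tolerable for choosing the range of a reference material, and the result is already to be reported explicitly as CFU per gram. Faecal extraction losses and PCR inhibition affect the collaborators' assay validation, but do not alter the load they have requested.

None of these concerns warrants more animals or a different measurement. Confidence is high that the experiment will give the day-one load to the required order of magnitude, so book the mice, run it as designed and let the collaborators order from the measured value.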